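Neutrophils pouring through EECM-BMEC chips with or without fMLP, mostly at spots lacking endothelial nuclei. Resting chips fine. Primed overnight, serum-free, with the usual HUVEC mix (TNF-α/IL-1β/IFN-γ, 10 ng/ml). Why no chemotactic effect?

Your priming has most likely damaged the monolayer, so neutrophils are falling through bare membrane and swamping any response to fMLP. The missing nuclei and healthy resting chips both fit. Serum-free EECM-BMECs on chips can lose cells overnight with as little as 50 pg/ml of each of these cytokines, far below your HUVEC dose. Cytokine synergy and the lack of serum may contribute.

To confirm, stain a primed and a resting chip for VE-cadherin and nuclei, without adding neutrophils. Fewer nuclei and open gaps would settle it. If the primed layer is intact, check whether it tears during loading or after neutrophils arrive, which would point to rough pipetting or preactivated neutrophils.

For the next run:

1. Cut the dose about a thousandfold. I'd start with 10 pg/ml of each cytokine, applied apically for 16 to 20 hours.
2. Titrate in coated wells first to save chips, as your line's tolerance may differ. Try 0, 1, 10, 25, 50 and 100 pg/ml of each, with your current mix for comparison, and choose the lowest dose that raises ICAM-1 while keeping nuclear counts near resting levels.
3. Check the barrier after priming. Inspect every chip live by phase contrast and run lucifer yellow or a fluorescent dextran on a spare, since good coverage on plastic doesn't guarantee it on a membrane.
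4. Compare resting and primed chips with and without fMLP, starting at 10 nM in the lower compartment. Add it just before the neutrophils, because the gradient fades, and read at 30 to 60 minutes.

If low doses still leave holes, omit IL-1β, try TNF-α alone for 4 to 6 hours, or include 1 to 2% serum during priming in all groups. Expect substantial migration without fMLP even across an intact layer, as activated endothelium makes its own chemokines. If that background still hides the effect, reduce the priming towards 1 pg/ml or read earlier.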